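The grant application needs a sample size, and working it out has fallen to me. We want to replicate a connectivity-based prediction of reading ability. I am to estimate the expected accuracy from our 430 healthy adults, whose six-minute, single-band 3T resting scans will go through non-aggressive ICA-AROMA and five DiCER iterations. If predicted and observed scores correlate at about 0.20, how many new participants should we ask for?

Everything hangs on that correlation, and one pass would give me only one of its possible values. ICA-AROMA lands on different components from different random starts. With scans like ours, prediction accuracy and cohort motion metrics change on rerunning, despite the large sample. DiCER widens the spread, to the point where reruns can differ by the typical gain from switching pipelines. A lucky run would leave the replication short of people, and fixing its seed would just make my optimistic figure reproducible.

So I need the range before I do the power calculation.

1. I will settle preprocessing, exclusions and cross-validation folds once.
2. I will run ICA-AROMA about ten times on the whole cohort with different starts, allowing roughly tenfold computing time.
3. I will take each version separately through nuisance regression, DiCER, filtering and connectivity estimation.
4. In each version, I will correlate every edge with mean framewise displacement across people and calculate the mean correlation and its distance dependence, since reviewers will ask about motion.
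5. I will fit the reading model in each version and record its cross-validated correlation, r.
6. I will list the mean, minimum and maximum of every outcome.

For 80% power at a two-sided 5% level, the approximate sample size is n = (2.80 / atanh(r))² + 3. An r of 0.20 calls for about 195 people. If another run gave 0.16, that would call for about 305, so a modest shift matters a good deal to the budget. This range describes processing variation, and I will make the usual allowance for sampling error on top of it.

The application will show the mean and range of accuracy with the sample sizes they imply. I will base the recruitment request on the low end, and include computing funds for ten runs on the new scans.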